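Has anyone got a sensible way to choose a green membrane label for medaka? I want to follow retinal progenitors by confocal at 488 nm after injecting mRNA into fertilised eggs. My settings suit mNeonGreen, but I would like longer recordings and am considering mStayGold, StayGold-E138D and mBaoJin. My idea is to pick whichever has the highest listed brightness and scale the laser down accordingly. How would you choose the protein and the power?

Measure brightness in your embryos before touching the laser. A listed value describes the molecule under particular conditions, whereas your image also depends on how much protein is made and how it behaves in tissue.

In day-old zebrafish, with membrane targeting and codon-optimised mRNA, none of the three gives you brightness to spare. mStayGold is about level with mNeonGreen, E138D gives about half as much signal, and mBaoJin is dimmer as well. Their advantage is slower bleaching at equal power. The cause of the brightness differences is unknown, and you cannot assume the same order in medaka, so test it as follows.

1. Put all the candidates and mNeonGreen behind the same targeting tag, with the same codon optimisation.
2. Mix each mRNA with mRNA for membrane-targeted mScarlet3 and inject at the one-cell stage. In zebrafish, 40 pg of each works; check that it suits your eggs. The red channel corrects for injection volume, although it cannot tell you how much green protein was produced.
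3. At the stage you intend to film, image every group with identical settings. Take laser-off images too, and subtract that background from each channel.
4. Divide mean green by mean red, average within each embryo, and then compare constructs. Relative brightness is the candidate's ratio over mNeonGreen's.
5. For a dimmer candidate, begin with your standard power divided by relative brightness, and verify that your usual signal comes back. A value of one half would mean trying twice the power.
6. Run bleaching series from the same starting signal. Using the same power would flatter the dim candidates, which need more light to give usable pictures.

Keep an eye on development wherever you raise the power. Extra light may not be harmless, and StayGold itself bleaches when driven hard.

Make mStayGold your first candidate. If its ratio matches mNeonGreen's, keep your settings. If it is lower, switch variant or raise the power to match, accepting that setting only if fading and embryo health remain satisfactory.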